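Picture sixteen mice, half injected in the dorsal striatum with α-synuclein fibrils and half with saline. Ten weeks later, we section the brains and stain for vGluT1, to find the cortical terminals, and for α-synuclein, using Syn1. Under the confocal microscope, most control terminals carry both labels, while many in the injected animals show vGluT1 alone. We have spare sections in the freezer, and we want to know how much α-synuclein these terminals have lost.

Before you call those terminals empty, ask where Syn1 binds. It recognizes residues 91–99, at the edge of the fibril core. Aggregation may bury that site, so protein that stayed could look just like protein that left.

Get out the spare sections. From every mouse, stain one series with Syn1 and its neighbor with a C-terminal antibody, such as Syn9027 against residues 130–140, including vGluT1 in both. Confirm pathology with pSer129 on a third series.

Outline terminals using vGluT1 alone, check their density, and measure background-subtracted α-synuclein inside them. Average within each mouse. For each antibody, percent loss is 100 × (1 − seeded mean / control mean). Give both estimates first, because a decline with both supports real depletion.

Then report positive fractions, fixing each antibody's threshold from its own negative control. These can disagree badly. Syn1 may suggest that most terminals are empty while the other antibody shows most to be merely dimmer. Masking is a plausible but unproven explanation, so check that the antibodies agree in controls and that the gap survives different thresholds.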